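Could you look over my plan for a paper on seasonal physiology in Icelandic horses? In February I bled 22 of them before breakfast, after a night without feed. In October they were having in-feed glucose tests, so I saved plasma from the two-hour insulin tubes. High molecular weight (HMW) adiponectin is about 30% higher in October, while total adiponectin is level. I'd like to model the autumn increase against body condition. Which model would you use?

Replace the October values before fitting anything. A glucose meal can lift HMW adiponectin by roughly 20–50% in two hours with little movement in the total, so it could explain your whole autumn increase. Assay any October plasma taken before the dextrose, provided hay and concentrates had been withheld for at least three hours, and compare that with February. If none exists, repeat the autumn collection under February's conditions, or state that season and sampling cannot be separated. Horses vary too much in this response for you to subtract a standard percentage.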